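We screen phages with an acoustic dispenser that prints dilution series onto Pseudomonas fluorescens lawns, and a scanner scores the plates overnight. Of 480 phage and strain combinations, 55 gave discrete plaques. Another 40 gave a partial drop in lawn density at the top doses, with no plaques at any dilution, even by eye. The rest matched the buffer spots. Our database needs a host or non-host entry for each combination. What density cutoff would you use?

Enter those 40 as undetermined and test them for phage multiplication in liquid. No density cutoff separates non-productive lawn damage from replication too limited to make plaques.

Infect exponential cultures at about 0.1 phage per cell and shake for 24 hours. Titrate cell-free samples from the start and end on the propagation strain, including phage-only, bacteria-only and propagation-strain controls. Run two independent experiments in duplicate. Enter a pair as a host, identified in broth, if its titre reproducibly rises beyond counting error and any phage-only change. Otherwise, enter "no amplification detected under these conditions".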